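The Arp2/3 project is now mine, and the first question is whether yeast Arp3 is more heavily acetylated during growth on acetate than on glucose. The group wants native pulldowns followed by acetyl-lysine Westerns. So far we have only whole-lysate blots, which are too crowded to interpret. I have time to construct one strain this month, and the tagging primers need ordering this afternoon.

I should tag a partner subunit and leave Arp3 exactly as the cell makes it. Tagging Arp3 would make its band easy to find, but could suppress its acetylation in both media and hide the difference I am after. Even a short epitope might do that without slowing growth.

Arc18 is a reasonable candidate, since with a small tag it should run far below Arp3. I will first confirm that it brings down plenty of Arp3 through gentle washes. Each eluate will then supply a silver-stained gel and blots with two unrelated acetyl-lysine antibodies. Rather than trust predicted masses, I will check separation from Arp2 and Arc40 on the gel and have the band identified by mass spectrometry. For each carbon source, I will calculate the acetyl signal of native Arp3 over the amount of Arp3 recovered.

Arp3 might tolerate a tag, as the warning comes from just one septin, Shs1. Testing that would require an untagged reference anyway, so this is the strain to build first.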